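In bulk RNA-seq of aged human cortex, the BRETIGEA package's oligodendrocyte progenitor (OPC) markers barely correlate with each other across samples. Their median pairwise correlation is about 0.1, compared with about 0.4–0.8 for the other five cell types, and estimated OPC proportions change with the markers chosen. Adjusting differential expression for every type on offer therefore gives false reassurance. The estimator still returns an OPC score, which looks like any other covariate even though its markers share little signal.

One untested explanation is that these markers track OPCs poorly. Alternatively, OPC abundance may vary so little between samples that noise dominates even good markers. Either way, the score is an unreliable measure of differences between samples.

In aged cortex, leave OPCs out by default and adjust for neurons, astrocytes, oligodendrocytes, microglia and endothelial cells. This approach has been used without a comparison against models that keep OPCs, so its benefit for differential expression is not established. Any real OPC changes go unmodelled.

Before including OPCs, or when changing tissue, population or markers, check your data:

1. Compute median pairwise Pearson correlations among each type's top 100 markers and among expression-matched random genes.
2. Estimate composition 100 times, randomly drawing 25 of each type's top 250 markers. Correlate estimates between draws.
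3. Keep OPCs if marker correlations reach roughly 0.4, well above random, and stability matches the other types. Otherwise, drop them.

This threshold is a guide. Passing does not establish accuracy, and failing does not reveal the cause.

The weak correlations are established in prefrontal and temporal cortex across older people of European ancestry with and without Alzheimer's disease. The instability is established for the digital sorting algorithm with fewer markers for OPCs than for other types, an imbalance that could itself add instability. In developing cortex, white matter or demyelinating disease, run the check before either trusting or discarding OPC scores.

Including OPCs is still right when reliable counts from matched tissue differ between groups, with the counts as the covariate, or when OPCs form a clear, well-sampled cluster in a single-nucleus analysis. When you rely on bulk markers in aged cortex, adjust for the other five types, and add OPCs only if they pass the check.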